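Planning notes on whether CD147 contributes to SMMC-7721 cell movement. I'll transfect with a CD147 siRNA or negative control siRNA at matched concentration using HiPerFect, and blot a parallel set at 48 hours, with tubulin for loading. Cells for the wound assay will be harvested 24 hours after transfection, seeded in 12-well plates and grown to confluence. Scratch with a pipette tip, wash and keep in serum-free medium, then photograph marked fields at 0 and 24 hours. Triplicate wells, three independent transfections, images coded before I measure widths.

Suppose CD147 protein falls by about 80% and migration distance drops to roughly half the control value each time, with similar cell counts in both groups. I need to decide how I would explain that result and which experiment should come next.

Let's imagine we conclude that CD147 supports movement and later prove wrong, despite a good blot and matched cell counts. Where could that have happened? The clearest opening is the siRNA sequence. Its seed region could repress other transcripts involved in adhesion or motility. The negative control has a different seed, the blot looks only at CD147, and three transfections repeat the same off-target effects.

To overturn our reading, those effects would have to cause essentially all of the halving, while losing 80% of CD147 did almost nothing. That can happen with a single siRNA, so it deserves a direct test. However, we chose CD147 in advance, and its links to integrins, matrix metalloproteinases and lactate transporters make an on-target effect the likelier explanation.

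Could we instead be measuring growth or survival? Fewer cells would have to account for a twofold difference in distance, which fits poorly with similar counts, confluent starting layers and only 24 hours without serum.

We could also be right about the cells but wrong about what they represent. SMMC-7721 is a known misidentified line, with stocks matching HeLa. That leaves our comparison intact, but we would need STR profiling and an authenticated liver cancer line before making a claim about hepatocellular carcinoma.

So we would say that CD147 siRNA reduced migration by about 50% without an evident change in cell number, most likely because CD147 contributes to these cells' movement. Next we should do a rescue, comparing siRNA-resistant CD147 at near-normal levels with empty vector, alongside a second siRNA with a different seed, and blot at the time of the wound assay. We expect the second siRNA to slow closure and the rescue to restore it. If neither happens despite the intended protein changes, we should favour an off-target explanation.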